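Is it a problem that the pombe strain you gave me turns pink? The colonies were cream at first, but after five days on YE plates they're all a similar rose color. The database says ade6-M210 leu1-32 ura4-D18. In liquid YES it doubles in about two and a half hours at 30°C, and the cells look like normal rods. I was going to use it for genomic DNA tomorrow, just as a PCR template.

No, the pink is exactly what an ade6-M210 strain should do on YE, so go ahead with your DNA prep tomorrow.

YE has no added adenine, and the yeast extract supplies only a little. The colonies start out cream, then switch on their own adenine synthesis as that supply runs down. Because the pathway is blocked at Ade6, an intermediate accumulates and forms a red pigment in the vacuole. The uniform color, normal rods and doubling time of two and a half hours all fit a healthy strain.

The pigment won't matter for PCR. Inoculate a colony into 5–10 ml of YES today, shake it overnight at 30°C, and use your usual extraction. About 10–50 ng of DNA per reaction is plenty, and if a crude prep amplifies poorly, try a tenfold dilution first. The genotype only matters if you are amplifying one of the marker genes: ura4-D18 removes ura4, while ade6-M210 and leu1-32 are point mutations.

If you would like cream colonies in future, use YES plates with about 225 mg/l adenine.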